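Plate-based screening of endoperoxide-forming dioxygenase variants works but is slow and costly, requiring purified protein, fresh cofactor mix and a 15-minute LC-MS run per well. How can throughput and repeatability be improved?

Screen clarified lysates with a 1 to 2 minute LC-MS method, and purify only the hits.

- Express in 96-deep-well plates with autoinduction medium and lyse chemically. If lysate degrades the product, use magnetic nickel beads.
- Freeze single-use buffer and 2-oxoglutarate mixes, adding fresh ascorbate and minimal iron. Test the parent without added iron, since bound metal may suffice and free Fe(II) can rearrange endoperoxides to isomers of identical mass.
- Use a short column with selected ion monitoring, checking that isomers still separate. Pooling four wells saves more time when hits are rare.
- Fix shaking and timing, stay below about 30% conversion, and quench with cold acetonitrile containing an internal standard.
- Normalize to parent wells on every plate, include empty vector, and aim for under 15% variation.

For thousands of variants, a succinate assay makes a useful prescreen, but it also counts uncoupled turnover, so confirm hits by LC-MS.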